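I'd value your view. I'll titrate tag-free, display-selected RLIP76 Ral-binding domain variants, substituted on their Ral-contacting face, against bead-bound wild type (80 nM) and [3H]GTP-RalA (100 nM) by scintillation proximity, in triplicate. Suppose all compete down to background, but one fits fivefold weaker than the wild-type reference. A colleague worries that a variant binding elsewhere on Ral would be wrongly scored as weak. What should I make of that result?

I start from what competition assays were built for: soluble ligands of known concentration that exclude one another from a site and reach equilibrium. These small domains should fit that description, and being tag-free, they should not load onto the beads and capture labelled Ral themselves.

Could the weak one bind elsewhere? A variant at an independent site would leave Ral free to bind the beads, giving little or no displacement, while partial allosteric interference would leave a raised plateau. This one competes to background, so its binding is effectively exclusive with wild type. A distant site that completely shuts off binding is conceivable, but far-fetched for the same scaffold altered on its Ral-contacting face. Even then, the curve would report its affinity for that site.

I also wonder about depletion, since 80 nM wild type and 100 nM Ral mean that free and total concentrations differ. That puts a floor under the midpoints and compresses differences among tight binders, so it would not create a weak one. A full competition model accounts for it. Lastly, the method assumes that the stated protein concentration is active, but the stock would have to be about 80% inactive or overestimated fivefold to explain this. That is unlikely with soluble protein quantified using its own extinction coefficient.

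I would read the variant as binding the same or an overlapping site on RalA about fivefold more weakly than wild type, or somewhat more than fivefold if that is a raw IC50 ratio. Display selection can carry weaker binders through, and complete displacement answers your colleague's concern.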